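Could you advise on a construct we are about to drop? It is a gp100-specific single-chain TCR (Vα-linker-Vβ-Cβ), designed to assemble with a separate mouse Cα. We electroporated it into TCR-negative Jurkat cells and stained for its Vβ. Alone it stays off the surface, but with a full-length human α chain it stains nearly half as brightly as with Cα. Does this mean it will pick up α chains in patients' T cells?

Keep it for now. Your α had no other partner, and almost any lone α will rescue such a construct. In T cells, β captures α while your Cα competes for the scTCR. Adding β can lower the signal severalfold.

1. Make a CDR3α point mutant that reaches the surface with Cα but loses multimer binding.
2. Express each version alone, with Cα, with α, with α plus β, and with α plus Cα, with and without β. Try parental α and several unrelated human α chains. Use a nonparental β from another Vβ family.
3. Read multimer throughout, but use Vβ to judge mispairing only where Cα is absent.

Favor the construct if little Vβ staining survives β, parental α restores little binding to the mutant under competition, and the original binds strongly with all partners present. Restored binding demonstrates Vα replacement, which could create new specificities.

Evidence is limited and no cutoff exists, so judge against replicate variation. Confirm in primary T cells, comparing mutant plus parental α against mutant plus Cα.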